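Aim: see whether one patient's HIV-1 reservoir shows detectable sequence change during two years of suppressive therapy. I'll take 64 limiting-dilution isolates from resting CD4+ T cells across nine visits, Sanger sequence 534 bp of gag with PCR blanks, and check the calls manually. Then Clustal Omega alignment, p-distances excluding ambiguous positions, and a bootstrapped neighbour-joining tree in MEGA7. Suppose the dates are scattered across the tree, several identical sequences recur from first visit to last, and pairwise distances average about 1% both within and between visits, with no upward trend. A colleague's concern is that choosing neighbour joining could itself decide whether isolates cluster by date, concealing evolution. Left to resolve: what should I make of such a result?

Suppose you reported no change and the reservoir had in fact evolved. Blanks and manual base checks would not expose a misleading tree, so your colleague's question is fair. With only about five differences between typical sequences, many branches will be poorly supported, and different methods may rearrange them. To conceal evolution, however, neighbour joining would have to scramble a real separation between early and late isolates. At 1% divergence, repeated substitutions are uncommon and it should recover such a separation well. More decisively, your within-visit and between-visit distances and your recurring identical sequences do not depend on any tree. Maximum likelihood is very unlikely to change the reading.

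The more plausible blind spot is sampling. About seven isolates per visit and 534 bases could miss a rare evolving lineage or changes elsewhere in the genome. Each 0.2% of divergence amounts to about one substitution here, so a population-wide gain of several should show, while very slow drift might not. That limits the sensitivity of your conclusion without undermining it.

I would report no detectable sequence change in this gag region of the sampled reservoir over two years. The result fits persistence of long-lived or proliferating infected cells, with no evidence of ongoing replication reshaping the population. It does not exclude all low-level replication, and identical gag fragments alone do not prove that isolates came from one cell clone. Neighbour joining is adequate for the question you are asking.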